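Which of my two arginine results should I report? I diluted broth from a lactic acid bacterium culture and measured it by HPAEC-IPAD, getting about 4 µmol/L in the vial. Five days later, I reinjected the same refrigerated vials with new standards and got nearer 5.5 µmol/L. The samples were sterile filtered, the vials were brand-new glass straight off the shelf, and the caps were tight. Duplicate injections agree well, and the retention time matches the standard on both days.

Hold off on both until you have tested the vials. Unwashed glass gives a peak that overlaps barely retained arginine and grows even in the fridge, plausibly by as much as your increase. Good duplicates and matching retention times cannot reveal it, and new standards cannot cancel its growth. Its size is not well characterised, so inject pure water from those vials immediately and after five refrigerated days. Convert the peaks to apparent arginine, b. Bias is roughly 100 × b/C percent, where C is the true concentration. If b exceeds about 0.2 µmol/L, remeasure new dilutions with everything in polypropylene.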